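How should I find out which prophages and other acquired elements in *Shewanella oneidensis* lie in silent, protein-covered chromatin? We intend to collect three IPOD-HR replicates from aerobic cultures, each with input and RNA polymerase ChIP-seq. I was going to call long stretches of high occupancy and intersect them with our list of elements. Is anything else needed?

Best answer: Search for long stretches of depletion too. IPOD-HR measures recovery of crosslinked DNA from a phenol-chloroform interphase, and silenced DNA is not always enriched there. In one *Vibrio cholerae* strain at least, fixed during exponential growth in rich medium without rifampicin, some quiet regions fall below input even before polymerase subtraction. As a group they are AT-rich and include acquired DNA, and many overlap H-NS binding regions. A search for high occupancy misses them. Whether *Shewanella* does the same is something to check, as follows.

1. Run your domain caller on the occupancy track, then on the same track multiplied by minus one. Keep two lists. Do this even if a known silent prophage scores positive, since one genome can hold both classes.

2. Vet the negative list, beginning with any islands already known to be silenced. Plot each replicate before polymerase subtraction, next to input depth and polymerase occupancy. Keep a region if the depletion repeats, the input covers it well and polymerase is low. This check matters most, because subtraction can push active genes below zero and sparse input gives unreliable ratios. Passing makes a region a candidate without proving that it is bound. If it fails any test, draw no conclusion about binding from the dip.

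3. Compare each list's AT content with the genome outside both lists. For the null distribution, shuffle domain positions 1,000 times, preserving their number and lengths and avoiding the other class.

4. If silencer ChIP-seq or polymerase profiles from a silencer deletion are available, compare both lists with them using wild-type boundaries. Look at domains one at a time, since an average can hide a responsive minority. Naming the bound protein takes independent evidence of this kind.

For your survey, intersect the elements with each list separately, and include those in vetted negative domains among your candidates for silencing.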